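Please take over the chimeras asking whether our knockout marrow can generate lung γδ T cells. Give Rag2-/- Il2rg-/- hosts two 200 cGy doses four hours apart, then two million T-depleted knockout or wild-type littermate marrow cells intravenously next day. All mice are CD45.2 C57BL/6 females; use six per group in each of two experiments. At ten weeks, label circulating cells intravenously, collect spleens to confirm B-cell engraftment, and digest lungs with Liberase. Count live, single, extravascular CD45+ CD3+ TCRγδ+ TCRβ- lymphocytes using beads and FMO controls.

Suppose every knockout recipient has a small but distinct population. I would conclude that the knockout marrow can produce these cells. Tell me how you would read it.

With donors and hosts all carrying CD45.2, the origin of the lung cells has to be inferred. In an ordinary host, resident γδ T cells could survive 400 cGy and persist for ten weeks, giving just such a small population. These hosts, however, lack Rag2 and cannot rearrange a T-cell receptor, so they have no such cells to survive or regenerate. A congenic marker would add little.

Mature γδ cells carried in the graft deserve more thought, because they would encounter abundant IL-7 and IL-15 with little competition and could expand. However, they are rare in marrow, and standard pan-T depletion reduces them further. Any survivors would themselves have developed in a knockout animal. Carryover is not formally excluded, but development from precursors is the more economical explanation for a population in every recipient across two experiments.

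Those precursors enter a host with vacant lymphoid niches, so sublethal conditioning should suffice, and ten weeks allows thymic development and lung seeding. Splenic B cells confirm engraftment. Adult marrow poorly regenerates the fetal-derived Vγ6 subset that normally contributes to the lung, so modest numbers would be unsurprising even with wild-type donors.

At harvest, intravenous labelling separates blood cells from those in the tissue. The viability, singlet, lymphocyte and TCRβ gates, together with FMOs, make autofluorescent macrophages or αβ cells unlikely sources of a distinct CD3-positive, TCRγδ-positive cluster. Damage during Liberase digestion would tend to lose cells or signal, which cannot explain a positive result.

I would go ahead as planned and, with fairly high confidence, read the result as showing that knockout marrow can produce lung γδ T cells. Whether it does so at normal efficiency depends on the comparison with wild-type counts, and the result does not imply that every subset develops.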